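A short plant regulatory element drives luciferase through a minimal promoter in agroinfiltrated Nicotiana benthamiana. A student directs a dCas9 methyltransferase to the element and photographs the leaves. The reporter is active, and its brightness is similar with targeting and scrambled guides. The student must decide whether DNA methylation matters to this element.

**Question 1. Why do the photographs leave the matter open?**

The plant may have methylated the element on its own, leaving the enzyme little to do. Even an element that requires methylation would then shine equally in both patches. A weak enzyme or poorly placed guide could give the same picture.

**Question 2. Which experiment matters most now, and how is it read?**

Remove methylation with dCas9-TET1. Deliver central and terminal guides separately, with scrambled-guide, dead-TET1 and dCas9-only controls in the same leaf. Calculate R by dividing active TET1's targeting/scrambled ratio by dead TET1's, which corrects for binding. Then test log R against zero across plants. A negative log R indicates that methylation promotes activity, and a positive one indicates repression.

**Question 3. How can the explanation be checked and followed up?**

Host methylation has only slim, indirect support, so bisulfite sequence the reporter with both guide types. A null counts only if methylation changed. Low starting methylation calls for the methyltransferase. If the element is saturated, test addition in Saccharomyces cerevisiae, which lacks DNA methylation but may miss responses needing plant proteins.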